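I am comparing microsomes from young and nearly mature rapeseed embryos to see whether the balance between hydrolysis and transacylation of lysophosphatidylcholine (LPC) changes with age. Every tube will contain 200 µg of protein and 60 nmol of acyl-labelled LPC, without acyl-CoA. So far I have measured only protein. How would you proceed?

Measure endogenous LPC at each age, using TLC and then gas chromatography with an internal standard, and match each dose, A, to that tube's pool, E. Your 60 nmol is probably a large excess, which can shift the main product from phosphatidylcholine to fatty acid. Evidence for this is limited, so test 0.5 to 5 times E. Compare fatty acid counts with those in phosphatidylcholine plus diacylglycerol, its probable product. Before calculating absolute amounts, multiply the stock specific activity by A/(A + E).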